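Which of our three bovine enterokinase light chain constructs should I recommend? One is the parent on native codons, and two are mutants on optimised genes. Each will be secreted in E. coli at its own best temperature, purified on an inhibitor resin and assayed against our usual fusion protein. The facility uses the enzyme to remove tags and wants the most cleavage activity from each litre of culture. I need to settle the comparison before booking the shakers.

Mixed gene versions and temperatures would worry me if I had to say what a mutation does to catalysis. Preparations of this enzyme made in different ways can differ severalfold in apparent kcat, so that claim would need matched production.

But the facility wants activity per litre. I am choosing a construct together with its growth conditions, and any benefit from production is part of what I want to measure. It counts equally whether the winner makes more protein, a larger share of working protein or a faster enzyme. Forcing all three to one temperature could hide the best process.

I'll therefore grow each under its best conditions, in a few separate cultures, and purify it as we would for routine supply. I'll measure cleavage in the linear range, with the same substrate concentration, buffer and assay temperature throughout. Units per litre will be the units per millilitre of eluate, multiplied by the eluate volume in millilitres and divided by the litres of culture. I'll recommend the construct and conditions that reliably give the highest figure.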